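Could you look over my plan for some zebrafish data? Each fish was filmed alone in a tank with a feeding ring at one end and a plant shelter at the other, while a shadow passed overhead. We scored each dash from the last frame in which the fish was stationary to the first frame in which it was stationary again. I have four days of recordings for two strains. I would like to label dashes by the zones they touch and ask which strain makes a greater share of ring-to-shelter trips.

Your plan is sound. Zone labels become misleading when an event starts and ends at a speed cutoff. The slower beginning and end are then lost, and a trip between two places can appear to involve only one. In that case you would add about a second of track on either side before labeling.

Your dashes run from rest to rest, so each already includes its origin and destination. Extra track would recover nothing and might pick up part of the next swim. Use the events as scored.

Label each dash as ring, shelter, both or neither. Split the "both" category by order of visits, so that retreats to the plants are separate from returns to food. Fit a multilevel multinomial model with strain, day and their interaction, giving each fish its own intercept and day slope. This accounts for repeated dashes by the same individual. Then report each strain's predicted probability of a ring-to-shelter dash, along with the difference between strains and its uncertainty interval.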